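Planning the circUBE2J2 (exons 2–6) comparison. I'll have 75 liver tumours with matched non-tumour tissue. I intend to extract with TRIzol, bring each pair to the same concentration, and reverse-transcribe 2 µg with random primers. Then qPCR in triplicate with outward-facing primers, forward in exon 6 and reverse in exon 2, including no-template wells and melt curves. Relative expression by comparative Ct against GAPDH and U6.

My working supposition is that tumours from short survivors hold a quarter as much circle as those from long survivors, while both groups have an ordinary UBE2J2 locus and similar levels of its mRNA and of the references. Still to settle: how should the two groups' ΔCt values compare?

TRIzol recovers circular and linear RNA together, but can carry over some genomic DNA, and no DNase step is listed. At an ordinary locus, however, the exon 6 and exon 2 primers point away from each other, so neither DNA nor normal mRNA gives a product. Rare template switching could add background, but it would have to approach the circle signal in short survivors to compress the difference appreciably. That is unlikely, and melt curves should expose most unrelated products. Trace DNA should also contribute little beside the abundant reference RNAs.

Random primers copy circles without needing a poly(A) tail, although reverse transcriptase may go around more than once and inflate the junction count. This factor should be similar for the same circle in both groups, and so cancels. Equalising concentrations only within pairs is harmless, because every reaction receives 2 µg and is normalised to references stated to be similar.

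With ΔCt defined as circle Ct minus reference Ct, tumours from short survivors should therefore have values about two cycles higher than those from long survivors, against either GAPDH or U6. Assuming near-doubling per cycle, this gives a ΔΔCt of +2 and a relative expression of 0.25.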